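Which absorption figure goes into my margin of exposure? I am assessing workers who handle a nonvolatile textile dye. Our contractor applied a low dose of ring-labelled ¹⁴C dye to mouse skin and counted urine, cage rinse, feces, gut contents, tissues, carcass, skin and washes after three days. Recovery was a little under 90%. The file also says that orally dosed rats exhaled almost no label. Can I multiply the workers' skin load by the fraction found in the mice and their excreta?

Most people would use that fraction directly, but it is only a lower bound. Any dye metabolized to exhaled CO₂ was absorbed and never counted. Low volatility, a ring label and negligible exhalation in rats do not exclude this in mice.

Your margin is the systemic no-effect dose divided by (skin load per kilogram × absorbed fraction). If a quarter of the absorbed label was exhaled, which can happen at low dermal doses, your margin is a third too large. That magnitude rests on thin evidence, so measure your own.

Request a full-length repeat at the same dose, with mice housed singly in sealed, flow-through glass chambers and the site protected from grooming. Draw outgoing air through two isopropanol traps, then two 1 N NaOH traps, all on ice. Change them at 4, 8, 12 and 24 hours, then daily, and add exhaled label to the absorbed sum.

Meanwhile, flag the margin as potentially too reassuring. Do not cap the loss with oral data, even from mice, or assign all missing label to CO₂.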